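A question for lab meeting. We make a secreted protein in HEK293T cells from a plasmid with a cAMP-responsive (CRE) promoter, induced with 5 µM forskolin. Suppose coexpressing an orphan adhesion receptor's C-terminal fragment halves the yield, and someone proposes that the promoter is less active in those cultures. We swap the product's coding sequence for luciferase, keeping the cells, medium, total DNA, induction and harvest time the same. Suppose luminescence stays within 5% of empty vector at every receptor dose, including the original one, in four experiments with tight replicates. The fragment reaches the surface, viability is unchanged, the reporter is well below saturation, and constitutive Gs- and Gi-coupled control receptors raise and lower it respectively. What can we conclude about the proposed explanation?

The proposal makes a definite prediction. If the receptor fragment halves the yield by making the CRE promoter less active, another coding sequence behind that promoter should also lose a substantial part of its output. You kept the conditions the same, and luciferase stayed within 5% of empty vector, even at the dose that halved the product.

Could the assay have missed a fall? Saturation could hide one, but the reporter is well below its ceiling. Forskolin might overwhelm an inhibitory signal, but the Gi-coupled control lowers the reading, and the Gs-coupled control shows room to rise. Noise is no better an explanation, since four experiments with tight replicates should easily reveal a twofold change.

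Perhaps the fragment was absent or the cultures were unhealthy? It reaches the surface, and viability is unchanged. Competition between plasmids for transcription machinery should affect the luciferase construct too. An unrelated boost to luminescence could conceivably mask weaker transcription, but it would have to cancel almost exactly at every dose, which is a lot to ask of coincidence.

Timing deserves a moment, because secreted protein accumulates while luciferase can reflect more recent expression. Yet the fragment is expressed continuously, and induction and harvest are matched. Suppression strong enough to halve the total would have to vanish without trace by harvest at every dose, and nothing here suggests that.

What did change was the coding sequence, and with it the demands on message stability, translation, folding and secretion. Those differences could explain why only the product suffers, but they lie beyond promoter activity.

I would conclude that reduced promoter activity does not explain the halved yield under these conditions, and I would drop that proposal without further promoter controls. I am quite confident of this, because the experiment could plainly have detected the predicted effect. The loss probably arises at a later step, though these results do not identify which.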